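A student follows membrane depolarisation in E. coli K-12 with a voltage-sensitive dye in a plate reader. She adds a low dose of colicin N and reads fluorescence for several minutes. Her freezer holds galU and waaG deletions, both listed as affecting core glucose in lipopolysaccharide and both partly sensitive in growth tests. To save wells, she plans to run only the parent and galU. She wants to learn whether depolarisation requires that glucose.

GalU supplies UDP-glucose, whereas WaaG attaches the glucose.

1. Why does that matter? A supply block may leave enough receptor for a low dose, so galU could depolarise almost normally even if glucose is required.
2. Do matching growth scores make the strains interchangeable? No, growth can misrank rapid responses in either direction.
3. What should she do? She should include waaG and verify, in three independent runs at her dose and duration, that its treated and untreated dye traces match. The expectation comes from potassium efflux, so it needs checking here.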